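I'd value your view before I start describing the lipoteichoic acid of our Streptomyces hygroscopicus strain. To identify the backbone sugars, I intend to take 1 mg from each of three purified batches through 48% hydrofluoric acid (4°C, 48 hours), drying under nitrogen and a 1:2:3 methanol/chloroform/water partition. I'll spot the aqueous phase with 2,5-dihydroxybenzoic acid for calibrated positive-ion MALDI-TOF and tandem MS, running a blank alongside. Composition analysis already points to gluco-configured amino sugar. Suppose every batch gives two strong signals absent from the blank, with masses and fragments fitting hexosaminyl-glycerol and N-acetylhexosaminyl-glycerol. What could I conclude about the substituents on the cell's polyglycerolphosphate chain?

Following the polymer into the acid, cold HF cleaves its phosphodiesters while largely sparing glycosidic bonds, so substituted units emerge as glycosyl-glycerols. Could it also turn N-acetylglucosamine into the free amine? Amides withstand these conditions well. Free amines can ionise disproportionately strongly, but it would still take appreciable deacetylation to give a strong signal, and that is unlikely at 4°C.

Drying retains both products, and partitioning sends them into the water while the lipid anchor goes into the chloroform. Ester-linked substituents such as alanine may be lost during purification or handling, so their absence would tell you little. In the spectrometer, loss of ketene could mimic deacetylation, but it should be minor compared with glycosidic cleavage under gentle MALDI conditions. The sodium adducts should appear near m/z 276.1 and 318.1.

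You could reasonably conclude that the chain carries both glucosamine and N-acetylglucosamine, glycosidically linked to glycerol, with the gluco assignment coming from your composition analysis. Peak heights would not give their proportions or the degree of substitution. Those, along with linkage position and anomeric configuration, need NMR of the intact polymer, and the spectra would not exclude additional labile substituents.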